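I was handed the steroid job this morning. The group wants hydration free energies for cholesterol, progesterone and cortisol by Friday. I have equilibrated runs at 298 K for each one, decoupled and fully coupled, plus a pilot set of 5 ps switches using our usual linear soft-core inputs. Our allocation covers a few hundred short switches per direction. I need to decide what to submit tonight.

These are big solutes, and water has very little time to get out of their way. With linear coupling it will sit inside the growing steroid and then be shoved out irreversibly. More repeats won't reduce that dissipation, so I want a path that reacts to the lag.

Enveloping distribution sampling can do that. Calling the decoupled state A and the coupled state B, with β = 1/kT, I have

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

B's forces get the weight λ/[λ + (1−λ)exp(sβ(ΔU−E))], where ΔU = U_B − U_A. Trapped water makes ΔU exceed E. The customary positive s would then weaken the coupling and let the water stay. I need negative s, which pushes harder, and an offset that keeps advancing.

First, I'll leave soft-core on for both Lennard-Jones and electrostatics.

Second, I'll get the mean μ and standard deviation σ of ΔU at both ends for each steroid, using exactly the switching energy definitions and checking that singular overlaps don't dominate.

Third, I'll set E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

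Fourth, I'll pilot α = −10 and a value on either side, keeping whichever minimizes (⟨W_forward⟩ + ⟨W_backward⟩)/2. Near zero I just get linear coupling back, and going too negative squeezes the intermediate distributions.

Fifth, I'll switch λ linearly in both directions, making sure the work includes the motion of E.

Sixth, I'll apply the Bennett acceptance ratio and add E(1), since my path ends at U_B − E(1).

The molecular evidence covers only one force field, so I'll verify that dissipation beats our linear pilot. Plots of ΔU and nearest water distance against λ should show the two directions drawing together. A nonmonotonic force weight needn't worry me. If forward and negated backward work hardly overlap, I'll go to 10 ps or longer.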